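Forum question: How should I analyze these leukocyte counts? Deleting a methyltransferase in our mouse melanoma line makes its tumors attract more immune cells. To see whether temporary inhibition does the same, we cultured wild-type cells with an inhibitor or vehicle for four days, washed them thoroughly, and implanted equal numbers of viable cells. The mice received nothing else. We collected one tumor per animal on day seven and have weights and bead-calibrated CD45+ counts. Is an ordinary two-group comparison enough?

Best answer: Calculate CD45+ cells per milligram and compare the groups with Welch's t-test on log values, reporting the fold change and confidence interval. Extra care is needed when animals receive the inhibitor, because it then reaches leukocytes and their precursors. It may slow growth like the knockout while pushing infiltration the opposite way. Evidence for that is mixed, so check it if you ever dose mice. Your compound was washed away before implantation, leaving the host essentially unexposed. Go ahead and read any difference as a consequence of pretreating the melanoma cells.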